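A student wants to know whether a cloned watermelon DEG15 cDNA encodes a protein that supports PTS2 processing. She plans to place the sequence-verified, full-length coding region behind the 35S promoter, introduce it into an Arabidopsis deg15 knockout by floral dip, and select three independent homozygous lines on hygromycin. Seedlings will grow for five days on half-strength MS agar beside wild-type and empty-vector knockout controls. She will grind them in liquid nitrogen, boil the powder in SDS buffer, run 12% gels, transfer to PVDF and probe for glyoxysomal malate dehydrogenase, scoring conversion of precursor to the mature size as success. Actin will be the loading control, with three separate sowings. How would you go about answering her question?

Her readout depends on DEG15 removing the targeting peptide from malate dehydrogenase after import into the peroxisome. That takes off roughly 4 kDa, which a 12% gel should resolve, and the wild-type and knockout lanes show us where the mature and precursor forms run. Five-day seedlings should still contain plenty of the glyoxysomal enzyme.

Could extraction make the mature band for us? An overexpressed protease might cut the precursor once compartments break open, but grinding in liquid nitrogen and boiling in SDS leave it very little opportunity. Cleavage by other plant proteases, or by heating, should also appear in the empty-vector lane. That same lane would reveal an antibody recognising mitochondrial or cytosolic malate dehydrogenase near the mature size, and real rescue should reduce the precursor as well as strengthen the lower band.

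Hygromycin inhibits translation and can stress seedlings, but it is used to establish the lines, while the assay plants grow on ordinary half-strength MS. The 35S promoter may give unnatural amounts of enzyme, which is acceptable because she asks whether the protein can support processing. Silencing or an odd insertion site is unlikely to mislead us in all three lines. Finally, a C-terminal tag could hide the protease's own peroxisomal targeting signal, but she proposes the full-length coding region without a fusion.

I would go ahead as planned, and I am fairly confident that the risk of a false positive is low. A shift from precursor to mature size in the independent lines, with precursor persisting in the empty-vector knockout, would show that the watermelon cDNA supports PTS2 processing in Arabidopsis. A failure to rescue would be less decisive, since poor expression could also explain it, but that possibility does not justify changing the experiment now.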